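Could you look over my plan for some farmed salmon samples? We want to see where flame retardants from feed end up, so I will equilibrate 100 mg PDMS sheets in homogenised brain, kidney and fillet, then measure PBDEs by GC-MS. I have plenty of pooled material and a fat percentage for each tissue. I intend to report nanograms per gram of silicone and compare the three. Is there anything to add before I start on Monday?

Yes, book a microbalance, because each sheet needs weighing twice. Fat soaks into PDMS and brings PBDEs along, so your nanograms per gram would read high by a different amount in each tissue.

Your fat percentages cannot fix that. The rough expectation for marine mammals is that brain adds half as much weight as kidney, despite being fattier. That is thinly supported and may not carry over to salmon, so allow for differences of at least twofold and measure your own.

1. Record each clean, dry sheet's mass, m.
2. Equilibrate with enough tissue to keep depletion under 5%, moving the sheets frequently in lean samples.
3. Wipe, rinse quickly in water, dry and weigh again. Calculate f = (final mass − m)/m.
4. Divide the blank-corrected PBDE amount by m(1 + Kf), always using that same sheet's f. Use congener-specific lipid/PDMS partition coefficients for K, or 23 as a stopgap.

Gains may be just tenths of a milligram, so run replicates and procedural blanks. Include two thicknesses as well, since their corrected concentrations should agree at equilibrium.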